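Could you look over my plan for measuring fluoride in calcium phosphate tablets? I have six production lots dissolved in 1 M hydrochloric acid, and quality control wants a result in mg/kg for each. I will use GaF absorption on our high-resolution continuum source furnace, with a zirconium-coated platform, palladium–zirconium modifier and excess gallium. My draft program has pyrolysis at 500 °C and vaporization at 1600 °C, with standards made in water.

Change the vaporization step first, most likely to 1300 °C. That is enough to form GaF efficiently, and both main ingredients of your tablets interfere more above it. At your drafted setting, calcium may remove around 20% of the response, probably because it atomizes and forms CaF. Phosphate's overlapping spectrum also strengthens. Standards in water reveal neither problem.

To locate your own setting, step a standard and one tablet solution from 1000 to 1600 °C, and work just above where the signal peaks. Confirm recovery there with and without tablet-level calcium and phosphate, since my figure is only a rough guide and your load may be heavier.

Next, dilute toward 0.1 mg/L fluoride, which also eases the acid's suppression. Measure a blank, the sample, and an equally diluted portion with 0.1 mg/L added. From the integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Multiply by the dilution factor and solution volume, and divide by tablet mass. If structured background remains, dilute further, because standard addition leaves that error intact.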